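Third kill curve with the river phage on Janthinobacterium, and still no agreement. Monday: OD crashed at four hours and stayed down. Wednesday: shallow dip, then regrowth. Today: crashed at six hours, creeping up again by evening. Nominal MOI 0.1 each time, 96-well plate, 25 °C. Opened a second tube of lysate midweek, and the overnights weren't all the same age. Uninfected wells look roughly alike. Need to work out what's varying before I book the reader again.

My best bet is the age of the overnights. Older cultures change both the viable count and how readily the phage infects, and at MOI 0.1 that compounds over several rounds, even when uninfected wells look alike. The second lysate tube is next, since a lower titer would delay the crash. Late regrowth is probably resistant mutants, which arise by chance and will vary even in a good run.

Before booking, I'll titer both tubes on the same host culture and match each run to its tube and overnight in my notes. A severalfold titer gap that tracks the weak runs points to the lysate, while equal titers point to the cells. If today's plate is still around, I'll streak the regrowth and test colonies against the phage for resistance.

From now on I'll grow overnights for a fixed time from a fresh streak, dilute 1:100, and infect at OD600 around 0.2, plating for CFU to get the real MOI. Janthinobacterium can clump and make violacein, so I'll check the wells and read near 700 nm if they turn purple.

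The next plate will cross both tubes with young and old overnights, in four wells each, with uninfected controls and medium around the edge. If matched wells still disagree on crash time, I'll try MOI 1 and check shaking and condensation. If the tubes behave differently even at matched titer on the same cells, I'll sequence both and assemble de novo. It's a long shot, but a second phage can survive plaque purification, and its share could differ between tubes.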